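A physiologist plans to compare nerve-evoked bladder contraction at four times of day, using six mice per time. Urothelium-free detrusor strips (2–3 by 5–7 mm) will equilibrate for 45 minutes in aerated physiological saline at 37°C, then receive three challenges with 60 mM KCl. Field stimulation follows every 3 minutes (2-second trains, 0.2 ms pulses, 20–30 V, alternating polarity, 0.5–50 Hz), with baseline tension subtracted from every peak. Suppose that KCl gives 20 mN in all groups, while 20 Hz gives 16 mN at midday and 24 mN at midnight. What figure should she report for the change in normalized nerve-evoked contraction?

Dividing by the KCl response gives 16/20, or 80%, at midday and 24/20, or 120%, at midnight, which is a 50% relative increase.

Calling that increase nerve-evoked would be wrong if the pulses excited the muscle directly enough to supply a substantial share of the force. However, smooth muscle membranes charge much more slowly than axons, and direct stimulation generally needs pulses lasting milliseconds or longer. Her 0.2 ms pulses at 20–30 V are ordinary settings for selectively exciting the nerves in a bladder strip. Any direct component should be roughly a few percent of the response at most, far short of the 8 mN difference. The identical KCl responses also give no sign that the muscle responds more strongly to depolarization at midnight.

The nerve-evoked reading therefore holds. She should report that normalized contraction at 20 Hz is **50% greater at midnight than at midday**, rising from 80% to 120% of the KCl response, or 40 percentage points.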